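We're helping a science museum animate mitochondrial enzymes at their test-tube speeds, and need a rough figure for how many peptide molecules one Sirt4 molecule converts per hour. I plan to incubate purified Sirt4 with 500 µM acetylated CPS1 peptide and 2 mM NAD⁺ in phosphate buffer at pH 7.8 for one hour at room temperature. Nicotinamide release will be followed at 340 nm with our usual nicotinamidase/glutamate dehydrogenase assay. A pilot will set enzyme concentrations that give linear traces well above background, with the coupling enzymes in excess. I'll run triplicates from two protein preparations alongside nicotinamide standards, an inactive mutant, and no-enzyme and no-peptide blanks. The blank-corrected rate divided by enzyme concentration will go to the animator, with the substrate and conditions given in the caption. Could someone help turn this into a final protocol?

Sirt4 is a weak deacetylase, so the main risk is that something else in the complete reaction supplies much of a small signal. Ammonia or nicotinamide carried in with the reagents would consume NADPH, but with excess coupling enzymes this should give an early drop rather than a sustained slope. Spontaneous NAD⁺ breakdown and NADPH decay appear in your no-enzyme blank, while peptide-independent activity in the protein stock appears in the no-peptide blank. A co-purifying deacetylase would escape both, but should show up in the inactive mutant.

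Your pilot covers the possibility that the signal is too faint or the coupling too slow. Partly inactive protein would lower the apparent turnover, and another substrate could give a much higher one, but neither undermines a rough test-tube average captioned with its conditions. I am fairly confident the design already supports what the animator needs.

Go ahead as planned. Prepare phosphate buffer at pH 7.8 with 500 µM peptide, 2 mM NAD⁺ and your usual coupling mix, typically including about 0.2 mM NADPH and 3 mM α-ketoglutarate. Let the baseline settle at room temperature, add Sirt4 at the concentration chosen in the pilot, and read at 340 nm every minute for an hour. Run triplicates of both preparations alongside the standards, mutant and blanks. Fit the linear portions and subtract the no-enzyme slope, then any amount by which the no-peptide slope exceeds it, so that shared background is removed only once. With the mutant near background, use the standards to convert the result to µM nicotinamide per hour and divide by µM Sirt4. One nicotinamide corresponds to one peptide, so this gives peptides per enzyme molecule per hour, which you can average across the preparations and send to the museum rounded to one significant figure.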